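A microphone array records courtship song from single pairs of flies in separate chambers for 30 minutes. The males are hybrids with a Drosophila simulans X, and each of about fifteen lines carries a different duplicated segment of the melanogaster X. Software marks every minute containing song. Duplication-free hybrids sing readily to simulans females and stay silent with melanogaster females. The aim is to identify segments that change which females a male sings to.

As a simple model, write the probability of singing as p = v × a, where v is the line's vigor and a is its acceptance of the target.

If several female cues can each veto courtship, a is a product of several factors. With melanogaster females, more than one is near zero, so a segment that raises just one still yields silence. F1 hybrid females carry the melanogaster pheromone but probably present weaker barriers, allowing a change in one factor to show.

Now take the difference within a line:

D = p(F1) − p(simulans) = v × [a(F1) − a(simulans)].

Carrying a duplication can cut courtship by half or more. That pulls a negative D toward zero, mimicking a shift relative to duplication-free males. However, v cannot change the sign, so a positive D indicates reversed preference. The procedure follows.

1. Pilot melanogaster, F1 and simulans females with duplication-free males and a few lines. F1 females should draw some song but be clearly disfavored.
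2. Verify that hybrids with the whole melanogaster X reverse the ranking, which ties D to the species difference.
3. Breed F1 females by confining melanogaster virgins a few hours old with twice as many week-old simulans males. Divide each line's males equally between F1 and simulans targets.
4. Count males singing in at least three of the 30 minutes. Allow roughly 80 per target per line for 80% power to detect a reversal of 25 to 30 percentage points.
5. Calculate D, apply Fisher's exact test with Holm correction, and judge positive values against the other duplication lines.
6. Retest hits with simulans females perfumed with 7,11-heptacosadiene or solvent alone.

Experimental support for this approach is thin, so check hits with overlapping segments too. Duplications miss recessive donor alleles, so a negative line does not exclude its region.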